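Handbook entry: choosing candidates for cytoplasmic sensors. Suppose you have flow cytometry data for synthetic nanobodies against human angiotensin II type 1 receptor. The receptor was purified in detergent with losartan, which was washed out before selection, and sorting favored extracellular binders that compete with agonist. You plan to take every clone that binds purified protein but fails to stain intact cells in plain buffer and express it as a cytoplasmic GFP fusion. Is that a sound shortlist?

Blank stains from such a selection include extracellular binders that need an antagonist present. Your shortlist could therefore put nanobodies on the wrong side of the membrane. Test them before cloning.

1. Give each clone five conditions: buffer, losartan, two other antagonists and angiotensin II. Use losartan itself, because one altered functional group can abolish binding. The other antagonists catch clones that need a drug they never met.
2. Duplicate the conditions on receptor-negative cells to reveal nonspecific staining.
3. Preincubate cells in 50 µL with 10 µM ligand for 30 minutes at 4 °C, so the receptor is occupied first.
4. Add nanobody to 250 nM in 100 µL total and incubate for one hour.
5. Wash and resuspend with 5 µM ligand to maintain occupancy. Gate on receptor expression so that nonexpressing cells do not dilute the signal.
6. Reclassify any specific signal as extracellular binding, and titrate that clone with and without ligand.

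Leave the remaining clones unassigned, and build sensors only from those with direct evidence of cytoplasmic binding.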